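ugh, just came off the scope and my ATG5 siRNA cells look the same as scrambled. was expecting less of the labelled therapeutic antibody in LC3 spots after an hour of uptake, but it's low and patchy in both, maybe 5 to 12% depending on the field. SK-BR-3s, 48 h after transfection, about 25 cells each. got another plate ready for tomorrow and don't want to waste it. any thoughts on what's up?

My best bet is that your scrambled signal is near chance, leaving little for the siRNA to reduce. If this is trastuzumab or another HER2 binder, it internalises slowly in SK-BR-3s, and most is still on the surface at an hour. Tonight, shift the LC3 channel by a couple of microns in your images and rescore. If you still get 5 to 12%, that's background.

The other main suspect is incomplete knockdown, since a little ATG5 sustains plenty of lipidation. Count LC3 spots per cell in the same images. If they haven't dropped, either the knockdown is weak or the spots aren't lipidated LC3.

Tomorrow's plate will help if it's at 72 hours by then. Start early and compare 1 and 6 hours of uptake in both siRNA groups, with and without E64d and pepstatin A (10 µg/ml each, throughout) to preserve cargo. Skip chloroquine, which puts LC3 on endosomes. Strip surface antibody with cold pH 2.5 glycine before fixing, then score internal vesicles per cell, blind, in at least 50 cells.

Above all, save wells to blot for ATG12-conjugated ATG5 and LC3-II, ideally after two hours with and without 100 nM bafilomycin. If LC3-II persists, move to a second transfection or a CRISPR knockout. If it's gone and overlap is unchanged, you're probably measuring background.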